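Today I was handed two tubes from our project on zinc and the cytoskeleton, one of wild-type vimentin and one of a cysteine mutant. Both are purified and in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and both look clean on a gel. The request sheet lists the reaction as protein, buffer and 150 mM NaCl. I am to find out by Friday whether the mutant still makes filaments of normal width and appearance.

My choice of microscope depends on what will form. When zinc drives assembly, vimentin can make huge bundles that are barely represented on grids, and I would then assemble it on a slide and view it unwashed with light. But these reactions contain no added zinc, whatever the wider project is about. NaCl should give individual filaments about 10 nm wide, which light cannot resolve. Ordinary negative staining is the right choice.

1. I will bring both proteins to the same concentration, about 0.2 mg/mL, and set aside some of each without salt as an unassembled control.
2. I will add NaCl to 150 mM and incubate the tubes side by side for an hour at 37 °C.
3. I will fix aliquots briefly with glutaraldehyde at 0.1% final.
4. I will put 5 µL of each on a glow-discharged carbon grid for about a minute, blot, wash with water, stain with 2% uranyl acetate, blot again and air-dry. Duplicate grids will cover me against a torn film.
5. I will inspect the wild type first. If it lacks long, smooth filaments, I need to sort out the preparation before judging the mutant.
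6. I will photograph several squares per grid at the same calibrated magnification, then measure widths with the sample names hidden. I will also note short fragments, uneven thickness and clumps.
7. I will spin unfixed portions at 100,000 × g for 30 minutes and compare pellets and supernatants on a gel, since grid coverage is only a rough guide to amount.

If the mutant looks abnormal beside a good wild type, and does so again in a fresh assembly, I will report a defect. If they match, I will report normal filament formation in NaCl.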